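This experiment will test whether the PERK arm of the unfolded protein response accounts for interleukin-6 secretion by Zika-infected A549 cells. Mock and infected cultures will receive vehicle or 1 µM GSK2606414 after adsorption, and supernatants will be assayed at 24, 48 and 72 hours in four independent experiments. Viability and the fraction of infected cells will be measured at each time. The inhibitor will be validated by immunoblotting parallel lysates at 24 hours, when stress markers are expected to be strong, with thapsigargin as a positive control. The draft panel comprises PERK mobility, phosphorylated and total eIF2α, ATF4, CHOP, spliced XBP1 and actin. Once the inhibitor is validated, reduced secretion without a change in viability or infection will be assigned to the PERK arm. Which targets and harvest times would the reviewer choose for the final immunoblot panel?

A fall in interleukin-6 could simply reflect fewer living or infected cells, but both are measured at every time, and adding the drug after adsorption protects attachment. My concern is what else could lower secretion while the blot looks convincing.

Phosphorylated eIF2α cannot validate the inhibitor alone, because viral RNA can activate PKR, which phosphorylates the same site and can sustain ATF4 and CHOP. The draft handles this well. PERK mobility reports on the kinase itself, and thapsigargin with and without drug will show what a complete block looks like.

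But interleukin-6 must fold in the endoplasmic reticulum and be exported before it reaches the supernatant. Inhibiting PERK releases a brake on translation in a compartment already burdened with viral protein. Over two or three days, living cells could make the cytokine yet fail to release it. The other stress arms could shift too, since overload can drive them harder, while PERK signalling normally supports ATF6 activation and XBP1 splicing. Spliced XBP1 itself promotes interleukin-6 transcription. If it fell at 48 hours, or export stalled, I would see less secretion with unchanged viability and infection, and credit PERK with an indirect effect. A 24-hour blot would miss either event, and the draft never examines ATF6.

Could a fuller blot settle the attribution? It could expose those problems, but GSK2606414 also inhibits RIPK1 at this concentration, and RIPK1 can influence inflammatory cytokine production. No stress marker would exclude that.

The blot can still show whether a second arm has changed, provided its markers remain readable. Here I rely on experimental findings from Zika-infected A549 cells, in which spliced XBP1, ATF4 and CHOP fade after the first day while the sensors stay phosphorylated. This drug can also partly lower IRE1α phosphorylation at 48 and 72 hours while sparing it at 24, and reducing the dose may not separate the effects. The evidence is limited and the cause unknown, but an already faint XBP1 band could not reveal such a change.

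I would therefore blot PERK mobility, phosphorylated and total IRE1α, phosphorylated and total eIF2α, cleaved ATF6 and actin in all four conditions at 24, 48 and 72 hours, with thapsigargin controls. ATF4, CHOP and spliced XBP1 would count only where infected vehicle cultures show them. Cellular interleukin-6 would check for stalled export, and PERK knockdown would address the RIPK1 alternative.

Wherever the drug lowers the ratio of phosphorylated to total IRE1α, I would report that both sensors were affected and would not assign reduced secretion to PERK from the inhibitor alone.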